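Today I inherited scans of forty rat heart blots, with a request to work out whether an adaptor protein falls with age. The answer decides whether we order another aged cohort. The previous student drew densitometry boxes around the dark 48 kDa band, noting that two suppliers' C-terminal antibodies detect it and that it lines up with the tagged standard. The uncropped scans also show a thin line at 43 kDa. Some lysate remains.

Before calculating an age trend, I need to know whose trend it is. Overlapping antibodies can share a strong off-target, and a tag can slow the standard disproportionately, so both arguments for 48 kDa could fail together. The thin line might be our adaptor.

I will run leftover heart beside untagged adaptor and equally loaded control and verified knockdown rat cells, probing with both antibodies plus an N-terminal one. Each band gets its own verdict. I will quantify only what fades with knockdown across all three antibodies and matches the untagged position.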